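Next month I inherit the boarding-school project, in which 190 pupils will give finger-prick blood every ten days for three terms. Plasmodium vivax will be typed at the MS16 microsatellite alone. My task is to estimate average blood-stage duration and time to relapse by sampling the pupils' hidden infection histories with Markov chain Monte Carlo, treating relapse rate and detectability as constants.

Most people would confirm that the chains converge and quote the posterior. Yet this model consistently underestimates both times in vivax simulations with one locus, and convergence doesn't establish accuracy. I'll make a few mock cohorts with our visits, detectability and fitted duration shape, setting duration to my estimate and to about threefold that, and refit under the original priors. If both scenarios return their true times, I'll report normally. Wide errors either way mean poor identification. If they return low, my numbers go out as probable lower bounds.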